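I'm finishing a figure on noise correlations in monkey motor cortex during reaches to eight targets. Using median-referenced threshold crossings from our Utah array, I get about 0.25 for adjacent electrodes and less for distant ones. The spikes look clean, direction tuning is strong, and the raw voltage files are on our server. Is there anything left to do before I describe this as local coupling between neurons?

Yes, redetect the spikes after whitening across channels. Background voltage that survives median referencing can trip neighbouring electrodes together, inflating correlations while spikes still look clean.

From the filtered voltage's covariance C = EΛEᵀ, form W = E(Λ + εI)^(−1/2)Eᵀ with a small stabilizing ε. Mark whitened events beyond 3σ, re-estimate C from the unwhitened voltage without them, and apply the rebuilt W throughout. Start thresholding at −6σ of the whitened background.

Evidence is thin, so verify that coincidences within ±0.5 ms approach chance (partner's rate × 1 ms), and compare correlations at matched rates.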